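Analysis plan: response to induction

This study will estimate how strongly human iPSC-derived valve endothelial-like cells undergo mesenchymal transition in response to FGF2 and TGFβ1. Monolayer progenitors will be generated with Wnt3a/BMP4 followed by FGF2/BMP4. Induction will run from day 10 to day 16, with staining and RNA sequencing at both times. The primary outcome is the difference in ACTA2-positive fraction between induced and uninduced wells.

Eligibility will be decided at day 16, because cells specified with VEGF, BMP4 and TGFβ1 can stain cleanly at baseline and later drift, shrinking this difference. We will therefore specify with only VEGF, at 100 ng/mL in E6, and maintain controls at that dose. A line will qualify if its endpoint controls retain PECAM1 and nuclear NFATC1 and cluster with day-10 samples, away from induced samples. Since stability and drift timing are inconsistent across laboratories, we will also stain uninduced wells throughout the assay.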